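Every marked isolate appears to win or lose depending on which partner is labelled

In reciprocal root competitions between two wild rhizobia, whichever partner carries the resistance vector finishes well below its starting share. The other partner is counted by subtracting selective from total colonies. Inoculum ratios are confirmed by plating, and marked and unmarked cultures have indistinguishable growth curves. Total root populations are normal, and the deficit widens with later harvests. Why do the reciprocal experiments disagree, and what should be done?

The likeliest explanation is that the vector is being lost on the roots, which happens in some wild rhizobia even with RK2 par stabilisation. Every cell that loses it vanishes from the selective count and, through subtraction, is credited to its competitor. The marked strain therefore seems to lose in both directions, the gap grows with time, and totals stay normal. If a fraction r retains the vector, equal competitors mixed 1:1 give an apparent index of r/(2−r), so half retention looks like a threefold disadvantage. Matching growth curves say nothing about retention.

The quickest test is to inoculate plants with each marked strain alone, harvest at the usual times and plate without antibiotic. Patch 100 to 200 colonies per sample onto selective medium, and also plate the root suspension directly on both media.

- If many patched colonies are sensitive, the vector is being lost. Confirm its absence by PCR and switch to a chromosomal marker.
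- If nearly all are resistant but direct selective counts are low, cells from roots are recovering poorly on the antibiotic. Use the lowest concentration that suppresses the unmarked partner, or score by patching from plain plates.
- If retention and recovery are both good, the vector probably has a cost that appears only on roots. Compete each marked strain against its own unmarked parent to measure it, then change to a less burdensome marker.

For the repeat, I would give each strain a different single-copy marker using mini-Tn7 and count both directly. Distinct resistances work, as do gusA and celB if you also want nodule occupancy. Verify the insertions, keep the marker swap, and check that each derivative holds a 1:1 ratio against its parent on roots. Use about eight to ten plants per treatment and harvest, and analyse log ratios corrected for the inoculum.

If the isolates resist chromosomal tagging, use a par-stabilised vector only if each isolate retains it on plants, or compete the unmarked strains and identify them by strain-specific PCR or qPCR.

The existing counts alone cannot tell you which strain is fitter, but any saved nonselective plates or frozen root samples could be rescored by strain-specific PCR. Patching these would not distinguish plasmid-free cells from the competitor. Failing that, approximate the marked strain's true count by dividing its resistant count by r from the matching single-strain harvest, before subtracting from the total.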